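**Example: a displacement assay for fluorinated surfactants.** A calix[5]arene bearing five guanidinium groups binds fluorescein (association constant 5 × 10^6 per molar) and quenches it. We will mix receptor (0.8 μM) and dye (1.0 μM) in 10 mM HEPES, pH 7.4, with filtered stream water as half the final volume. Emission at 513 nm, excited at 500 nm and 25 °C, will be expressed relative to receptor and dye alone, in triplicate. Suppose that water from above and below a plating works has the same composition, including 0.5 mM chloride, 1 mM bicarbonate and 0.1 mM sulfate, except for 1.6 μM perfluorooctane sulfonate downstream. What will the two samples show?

Fluorescein is dark while bound to the receptor and bright when free, so any guest that competes for the receptor raises the emission. With a dissociation constant of 0.2 μM, the starting mixture holds about 0.55 μM dye bound and 0.45 μM free. If quenching is nearly complete, releasing all the dye would raise the signal roughly 2.2-fold. Perfluorooctane sulfonate is well suited to compete, because its sulfonate pairs with the guanidinium groups while its fluorinated tail leaves water to enter the cavity.

After dilution, the downstream sample supplies 0.8 μM surfactant, one equivalent relative to receptor. Both samples supply 0.25 mM chloride, 0.5 mM bicarbonate and 0.05 mM sulfate. These anions together outnumber the surfactant a thousandfold, so could they release the dye themselves? They are small and strongly hydrated, gain little from the cavity, and add only about 1 mM ionic strength to a buffer already contributing several millimolar. Weak ion pairing, mainly by sulfate, may free a little dye, but to hide the surfactant the salts would have to strip off nearly all of it, which is implausible at these levels. They are also identical in the two samples, so they cannot create a difference between them.

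The size of the response depends on the surfactant's affinity. If it binds only as tightly as fluorescein, free dye rises to about 0.62 μM. If it binds ten times more tightly, free dye reaches about 0.8 μM.

The upstream sample should therefore read close to 1, perhaps slightly above, while the downstream sample should be clearly brighter, at roughly 1.4 to 1.8 times the reference for that range of affinities. The extra emission downstream reports displacement of fluorescein by perfluorooctane sulfonate.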